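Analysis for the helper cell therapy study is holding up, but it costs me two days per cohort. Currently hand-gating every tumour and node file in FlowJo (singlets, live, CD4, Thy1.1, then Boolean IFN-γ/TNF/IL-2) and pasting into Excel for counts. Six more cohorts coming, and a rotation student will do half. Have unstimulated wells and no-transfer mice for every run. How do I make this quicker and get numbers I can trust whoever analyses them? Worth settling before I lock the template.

Keep FlowJo, but use one batch template with gates set from your controls, and replace the pasting with a script.

- Change the order to singlets, live, Thy1.1, then split by CD4. Activated donors can become CD4-negative, especially in tumours, and co-produce cytokines less often, so requiring CD4 can undercount them and inflate polyfunctionality. Report all donors and each subset.
- Name files consistently and add keywords for mouse, tissue and stimulation, so they fall into tumour and node groups automatically.
- Add a time gate. Set Thy1.1 from no-transfer mice and cytokines from unstimulated wells, once per tissue per run. Write down a rule, such as at most 0.1% cytokine background in pooled controls, and log any individual adjustments.
- Export event counts, including all eight Boolean combinations, as one CSV from the Table Editor.
- Have R or Power Query join this to tumour weights, bead counts and fractions stained, calculate absolute numbers and subtract unstimulated background. Flag samples with fewer than about 100 donor events, and require several hundred for Boolean breakdowns.

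Before locking it, you and the student should independently analyse the same ten blinded files, including some ugly tumours. Agreement within about 10% on donor counts is a reasonable target. Then rerun a finished cohort, comparing the CD4-positive subset with your manual results. CD4 loss may be negligible in your model, so check the unstimulated wells. If it is substantial, confirm those donors are TCRβ+ and lack CD8, and regate earlier cohorts. Make sure each of you handles all treatment groups.

Bead-standardised cytometer settings will help the gates carry over. Scripted gating in openCyto is only worth learning if you still end up moving most of them.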